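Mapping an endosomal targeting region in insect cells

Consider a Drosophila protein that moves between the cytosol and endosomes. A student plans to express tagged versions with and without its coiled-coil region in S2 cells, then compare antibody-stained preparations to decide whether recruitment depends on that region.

Stained preparations alone cannot settle this. In human cells, processing can disguise a large loss of Golgi targeting or erase real organelle localization. Outcomes differ between laboratories, so an insect protein needs its own check.

Image fluorescent fusions in living cells at similar, near-native levels, alongside a free fluorescent protein baseline. Outline endosomes with an independent marker, subtract background, and express their summed signal as a percentage of the whole cell's. Trust fixed preparations only where they reproduce these values. Judge the region by how far its removal lowers the live percentage.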